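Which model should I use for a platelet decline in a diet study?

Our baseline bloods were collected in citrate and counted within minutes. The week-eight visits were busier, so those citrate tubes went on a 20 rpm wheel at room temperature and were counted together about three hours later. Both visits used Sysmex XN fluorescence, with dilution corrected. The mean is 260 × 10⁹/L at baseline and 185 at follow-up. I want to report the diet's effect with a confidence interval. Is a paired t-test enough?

The usual approach is a paired test, perhaps after allowing 10–20% for aging citrate, but that would credit the diet with a loss caused by your wheel. Slow rotation produces platelet aggregates that even fluorescence cannot count as separate cells. Over three hours it takes away about 30%, around twice what standing does. That could explain your entire decline.

1. Retrieve the anticoagulant, delay, agitation and counting mode for every sample. Check that the 1.1 dilution factor was applied exactly once.

2. Estimate each fresh count as measured count / (1 − fractional loss). For rotated citrate read by fluorescence, allow roughly a tenth at 15 minutes, a sixth at one hour, a quarter at two hours and 30% at three. Your follow-up mean becomes 185 / 0.70, or about 264, against a baseline of 260. Allowing only 15% would give 218 and leave an apparent effect.

3. Present the measured values alongside clearly labeled estimates. Repeat the calculation with losses of a quarter and a third, which give about 247 and 278. Even the direction of change is uncertain. Since handling changed together with visit, no model can separate the two from these data alone.

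4. Check the loss locally, as these allowances rest on limited evidence. Count paired rotated and stationary tubes in duplicate at baseline, 15 minutes and hourly to three hours. Calculate 100 × (later − baseline) / baseline for each. Accept a holding time only if the confidence interval fits within your allowable bias, such as ±4.5%. Use the actual time points, because a line through the origin hides the steep early fall.

5. If participants are still on the diet, redraw citrate and count it immediately, matching baseline. Run your paired test on those values. Clear smears would not rescue the old results, because small aggregates can go unreported.

Next time, use EDTA at both visits, except in people who clump in it. Its counts barely move with rotation, whereas magnesium sulfate holds up only if kept still.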